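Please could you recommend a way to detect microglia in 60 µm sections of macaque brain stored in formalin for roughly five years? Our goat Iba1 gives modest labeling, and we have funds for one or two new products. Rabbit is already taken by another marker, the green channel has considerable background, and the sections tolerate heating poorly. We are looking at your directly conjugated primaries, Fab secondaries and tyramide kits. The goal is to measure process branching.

We would recommend keeping your goat Iba1 and adding a far-red tyramide kit, plus a cross-adsorbed donkey anti-goat HRP secondary if the kit lacks one. Your antibody already recognizes its target, and amplification gives the best chance of recovering fine processes while avoiding the green background. Directly conjugated primaries are usually dimmer, and Fab secondaries mainly help with penetration or species conflicts.

These are reasonable starting conditions for floating sections:

1. Wash out the formalin overnight in PBS. On spare sections, compare no retrieval with pH 9 Tris-EDTA overnight at 37 to 40 °C.
2. Quench peroxidase with 1% hydrogen peroxide for 30 minutes.
3. Block in 5% donkey serum with 0.3% Triton. Avoid the goat serum supplied in some kits, which your secondary would bind.
4. Incubate with Iba1 for three days at 4 °C with rocking, trying your current concentration and threefold and tenfold lower.
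5. Apply the HRP secondary overnight at 4 °C, at about 1:500 or as supplied. Omit azide, which inhibits HRP.
6. Wash well and develop with tyramide for 5 to 10 minutes. Detect your rabbit marker with a donkey secondary as well.

Include a control without primary, since lipofuscin can fluoresce even in far-red. If background interferes, try photobleaching in PBS before staining, under a UV lamp for 18 to 24 hours or a bright white LED in the cold.

Before committing the series, collect confocal stacks at about 0.5 µm steps and check that processes remain continuous through the middle of the section. Gaps undercount branches, while overdevelopment merges them. If only the surfaces label, add one or two further three-day rounds of fresh primary, because amplification cannot correct poor penetration. This can deepen labeling in long-fixed human brain without heating, but check the benefit in macaque on adjacent sections.

If labeling stays weak throughout even after three rounds, spend any remaining funds on a guinea pig or chicken Iba1 with a matching HRP secondary. If the rabbit marker can go on adjacent sections, your goat antibody with biotin-based detection and nickel-DAB is an excellent alternative for tracing and avoids autofluorescence entirely.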